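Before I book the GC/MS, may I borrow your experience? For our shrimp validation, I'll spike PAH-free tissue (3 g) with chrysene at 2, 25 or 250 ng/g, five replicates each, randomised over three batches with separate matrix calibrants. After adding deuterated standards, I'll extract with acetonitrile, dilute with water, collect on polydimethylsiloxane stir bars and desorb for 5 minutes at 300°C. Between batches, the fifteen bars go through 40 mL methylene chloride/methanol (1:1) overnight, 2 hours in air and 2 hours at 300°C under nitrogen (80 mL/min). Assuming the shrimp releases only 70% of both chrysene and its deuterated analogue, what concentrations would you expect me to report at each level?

The three spike levels put 6, 75 and 750 ng of chrysene into each 3 g portion. Releasing 70% leaves 4.2, 52.5 and 525 ng available, but the deuterated standard falls by the same factor, so the ratio used for calibration is unchanged. The loss costs only signal, and the lowest level should remain measurable with selected-ion monitoring.

Carryover deserves a look because a bar used at 250 ng/g may next meet a 2 ng/g sample, and all the bars share one wash. About 0.16% of a high load would have to survive to bias a low result by 20%. However, the analytical desorption removes most of the chrysene, the overnight solvent swells the coating and extracts most of the remainder into a far larger volume, and the bake under flowing nitrogen lasts 24 times as long as the desorption. Together, these steps should leave much less than that threshold, including anything redistributed in the bath. The air drying also lets solvent escape before heating, which protects the coating.

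The reported concentrations should therefore be about 2, 25 and 250 ng/g, corresponding to roughly 100% corrected recovery. No further correction for the 70% release should be applied.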